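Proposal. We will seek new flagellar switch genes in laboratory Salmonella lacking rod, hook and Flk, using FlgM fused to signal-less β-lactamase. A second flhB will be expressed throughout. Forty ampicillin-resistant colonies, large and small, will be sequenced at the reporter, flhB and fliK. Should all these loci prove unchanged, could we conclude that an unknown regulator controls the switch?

Review. This argues by elimination from an endpoint that can be reached in several ways. When one is removed, the others keep producing the signal, and the wrong component gets the credit. A plant immune receptor with a replaced recognition domain, for instance, can still pull down its former target. The new domain seems responsible, yet the association persists with no domain there at all.

Here the second flhB eliminates the usual mutants, and leftover resistance is being attributed to a regulator when it demonstrates only periplasmic enzyme. You could end up pursuing a gene that doesn't exist.

Two known classes would give exactly your result. Mutations in secY (prl), potentially half your colonies, send the unmodified fusion through Sec. Partial defects in fliQ, fliP or fliR alter the flagellar pore so that normal FliK triggers switching with nothing built for it to measure. Please delete fliP in all forty, sequence secY in those that remain resistant, and sequence the pore genes in the rest. Pursue a new regulator only in isolates that need flagellar export and have normal pore genes.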